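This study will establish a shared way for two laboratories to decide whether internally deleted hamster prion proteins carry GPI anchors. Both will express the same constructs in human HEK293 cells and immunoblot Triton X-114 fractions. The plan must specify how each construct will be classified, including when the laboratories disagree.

Comparing detergent-to-aqueous ratios is the obvious start, but some anchored prion mutants partition incompletely in mouse N2a cells, so ours need checking. Both laboratories will first test native detergent phases with and without phosphatidylinositol-specific phospholipase C (PIPLC), probing an endogenous anchored control.

Unresolved pools will be denatured in 3 M guanidine hydrochloride, diluted with fresh Triton X-114 buffer, and separated. We will discard the aqueous phase and redilute the detergent phase before paired digestion, because dilution alone does not allow cleavage. Constructs released from detergent by PIPLC will be classified as anchored, and the others left unassigned.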